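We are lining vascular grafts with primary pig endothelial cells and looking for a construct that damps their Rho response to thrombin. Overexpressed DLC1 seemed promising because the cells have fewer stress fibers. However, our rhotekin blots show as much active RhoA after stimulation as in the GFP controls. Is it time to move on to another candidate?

A blot sums Rho activity across the cell, so DLC1 can silence the basal membrane pool without weakening your band. Check that pool before dropping it.

On coated glass, follow dT-2xrGBD, which relocates to endogenous active Rho, using total internal reflection fluorescence microscopy. For each footprint, divide background-corrected intensity about 2 minutes after thrombin by the prestimulus average. Keep DLC1 as a candidate if it flattens the rise seen with both GFP and catalytically dead DLC1. Supporting data are few, so pilot this in your pig cells.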